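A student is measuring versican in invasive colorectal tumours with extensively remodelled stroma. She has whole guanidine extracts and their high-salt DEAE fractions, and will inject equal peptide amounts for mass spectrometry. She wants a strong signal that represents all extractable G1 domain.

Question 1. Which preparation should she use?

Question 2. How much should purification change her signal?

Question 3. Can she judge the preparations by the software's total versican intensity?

Use the whole extract, in answer to the first question. Cleaved G1 lacks the glycosaminoglycans needed to reach the high-salt fraction.

For the second, divide fractional G1 recovery by fractional protein recovery. Retaining 4% and 12%, respectively, would leave one-third of the signal. With extensive cleavage, expect a decrease even though proteoglycans collectively gain about threefold.

For the third, no. Totals can hide G1 dropping while C-terminal G3 climbs. This pattern rests on sparse aortic evidence, so she should compare the domains separately in a few matched tumour preparations.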